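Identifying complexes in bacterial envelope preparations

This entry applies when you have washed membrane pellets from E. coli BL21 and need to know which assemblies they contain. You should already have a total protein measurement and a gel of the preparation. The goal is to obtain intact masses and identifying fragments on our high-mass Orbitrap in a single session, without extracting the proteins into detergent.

1. Cavitate homogenized membranes under nitrogen in 500 mM ammonium acetate, starting at 750 psi for 20 minutes on ice. Aim for 100–200 nm vesicles. This avoids sonication's heating.
2. After 100 kDa filtration, adjust to 300 μg/mL protein in the same buffer with **5% (v/v) glycerol**. This step matters most, because glycerol stabilizes vesicles that otherwise tend to aggregate and also supercharges mildly.
3. Leave out the strong superchargers used for synthetic liposomes. Those contain up to 1,000 lipids per protein, so your 30–50 should need only gentle assistance.
4. Use matching uncoated 4–5 μm emitters with platinum wire at 1.2–1.5 kV, since consistent droplets give consistent charging.
5. Survey at −160 V desolvation, 300 °C and 5 V collision voltage, so that release precedes isolation.
6. Repeat without glycerol, comparing resolved species and spray endurance, because our default percentage has little evidence behind it.
7. Combine electron capture and collisions for about 2,000 microscans to accumulate weak fragments. Confirm assignments by separately ejecting subunits and accounting for mass, charge and cofactors.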